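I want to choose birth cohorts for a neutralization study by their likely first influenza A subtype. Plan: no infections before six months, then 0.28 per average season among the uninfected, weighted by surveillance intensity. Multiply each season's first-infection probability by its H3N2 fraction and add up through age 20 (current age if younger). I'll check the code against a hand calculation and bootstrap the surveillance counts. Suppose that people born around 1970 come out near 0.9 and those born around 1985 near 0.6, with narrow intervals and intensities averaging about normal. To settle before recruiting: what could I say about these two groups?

At 0.28 per season, the fraction still uninfected is roughly 37% after three seasons, 10% after seven and well under 1% after twenty. The age cutoff therefore loses almost nobody, and each estimate mostly reflects what circulated in the cohort's first five or so years.

H3N2 replaced H2N2 in 1968 and was the only human influenza A subtype circulating until H1N1 returned in 1977. Children born around 1970 had about seven seasons of H3N2 alone, which gives roughly 0.9, with a little more from later seasons. Children born around 1985 met both H3N2 and H1N1 from the start, so 0.6 is reasonable. The remainder in both groups is essentially H1N1.

The bootstrap covers sampling error in the surveillance counts, but not the assumed attack rate. Could that rate change the choice? At 0.20, roughly 80% of the 1970 cohort would still be infected before H1N1 returned, and many of the rest would meet H3N2 first anyway. At 0.35, the figure would be about 95%. For 1985, changing the rate only reweights a run of mixed seasons. The contrast survives, although the true uncertainty is somewhat wider than the intervals.

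These are cohort probabilities. Among 50 recruits from each group, I would expect roughly 45 and 30, respectively, to have had H3N2 first. That is a difference of about 30 percentage points, so an average effect of first subtype on titres would appear at only about three tenths of its full size, which should guide the sample size.

I can say that people born around 1970 were very likely first infected with H3N2, about nine in ten, while those born around 1985 are a mixed group, about six in ten H3N2 and four in ten H1N1. I can recruit the first as a predominantly H3N2-imprinted cohort and the second as a mixed comparison cohort.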